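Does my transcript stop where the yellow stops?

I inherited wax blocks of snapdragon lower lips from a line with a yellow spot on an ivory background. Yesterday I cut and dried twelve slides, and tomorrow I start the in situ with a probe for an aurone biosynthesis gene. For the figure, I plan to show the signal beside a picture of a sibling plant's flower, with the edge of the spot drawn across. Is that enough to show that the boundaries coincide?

Best answer: Your drawn line could miss the true edge by many cells, since it comes from a different flower that was never shrunk or sliced. Put those slides under brightfield today. Aurone yellow can still be present in wax sections, and tomorrow's dewaxing and processing will erase it. Photograph the edge on every section, confirm that the pictures are clear, then hybridize and overlay the same fields using veins and distinctive cells. Retention has only been described qualitatively, so compare with a fresh lip before claiming agreement within a few cells.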